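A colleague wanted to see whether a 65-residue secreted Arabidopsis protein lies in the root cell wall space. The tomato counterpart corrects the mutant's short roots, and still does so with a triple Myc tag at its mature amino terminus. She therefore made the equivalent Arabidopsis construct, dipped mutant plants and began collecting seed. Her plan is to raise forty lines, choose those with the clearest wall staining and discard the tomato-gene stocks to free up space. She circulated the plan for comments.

**Review.** Keep the tomato-gene stocks, because they carry the only fusion known to work. Shared function does not guarantee shared tolerance of Myc. The Arabidopsis protein may pack or process its amino terminus differently, and all forty lines could contain an inactive product. Selecting for wall staining would not catch this, since export can survive a total loss of activity.

Spend the space on different designs, adding a shorter tag and a carboxy-terminal fusion. For each, measure root length in a few lines beside wild type, the mutant and the untagged complement. If half of untagged lines rescue, five lines give better than a 95% chance of finding a rescuer for an equally active fusion. Abandon any design for which several lines export full-sized protein yet retain short roots.

Should every Arabidopsis design fail, stain the tomato fusion and present it as a surrogate. In either case, blot wild-type apoplastic wash, wall and intracellular fractions with an antibody to the native protein, using fraction markers and a cytosolic leakage control.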